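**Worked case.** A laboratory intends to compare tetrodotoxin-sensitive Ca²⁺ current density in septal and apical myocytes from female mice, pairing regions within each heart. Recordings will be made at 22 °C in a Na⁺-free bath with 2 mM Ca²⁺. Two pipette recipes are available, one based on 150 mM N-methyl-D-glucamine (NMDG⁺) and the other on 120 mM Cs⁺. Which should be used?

Either recipe floods the system with a substance that is supposed to stay out of the measurement. An interaction too faint to notice molecule by molecule can dominate when the molecules are so numerous. Iodixanol, used in quantity to adjust a gel's refractive index, thus ends up preventing collagen from assembling.

The relevant interaction here is permeation. Cs⁺ crosses Na⁺ channels poorly, but with sixty times as much Cs⁺ inside as Ca²⁺ outside, its outward current can exceed the inward one. Because tetrodotoxin removes both, subtraction cannot separate them. Septal density would read low, and the smaller apical current would seem not to exist.

Choose NMDG⁺, which does not permeate. Add 4 mM Mg-ATP and 5 mM EGTA, and set the pH to 7.3 with HCl, avoiding salts or titrants containing Cs⁺, K⁺ or Na⁺. From −100 mV, step between −90 and −25 mV with and without at least 10 µM tetrodotoxin. Divide the difference by capacitance, and compare the regions' whole current–voltage curves.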